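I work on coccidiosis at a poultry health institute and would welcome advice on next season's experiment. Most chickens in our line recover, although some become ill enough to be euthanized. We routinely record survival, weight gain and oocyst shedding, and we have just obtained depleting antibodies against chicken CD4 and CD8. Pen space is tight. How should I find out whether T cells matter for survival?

The usual first move is to pool the antibodies and separate them only if mortality changes. However, an unbalanced response may do more harm than an absent one, so birds without either subset could look normal while singly depleted birds die. Support for this comes from one immunodeficient mouse model, with conflicting results elsewhere, so check it in your chickens.

Assign birds from the outset to control antibody, anti-CD4, anti-CD8 or both, with numbers calculated for the single treatments. If space forces batches, put all four treatments in each. Confirm selective depletion in the gut of spare birds and sustain it through recovery. Take daily weights and measure late shedding and gut parasite burden, remembering that only survivors contribute.

Test each survival curve against control by log-rank at 0.05/3, then make corrected comparisons between pooled and single treatments. If pooling proves less harmful, repeat with lesion scores and parasite counts. Slower growth or clearance alone points to a role in resolving disease. Drop the question only when every depletion's confidence interval excludes a meaningful effect.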